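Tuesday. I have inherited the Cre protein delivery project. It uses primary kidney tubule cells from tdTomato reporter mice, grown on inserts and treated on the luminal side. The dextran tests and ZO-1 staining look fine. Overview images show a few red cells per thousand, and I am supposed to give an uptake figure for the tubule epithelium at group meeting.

With positives this scarce in a primary culture, stray unpolarized cells perched on the sheet could explain them all. The barrier would still pass, and scoring the top layer would select exactly those strays.

So I need confocal side views, XZ and YZ, of each red cell. Does it join the ZO-1 belt or sit over it? I'll keep two tallies and quote integrated positives per integrated cell.

I can't write off the perched ones yet, since they might have been expelled after uptake. Untreated inserts, earlier fixations and luminal washes should help me tell.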